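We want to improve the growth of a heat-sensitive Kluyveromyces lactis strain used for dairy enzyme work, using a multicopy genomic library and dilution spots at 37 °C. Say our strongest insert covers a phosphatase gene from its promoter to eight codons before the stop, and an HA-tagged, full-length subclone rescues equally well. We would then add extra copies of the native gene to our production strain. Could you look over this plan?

An insert that ends eight codons early has no native stop, so translation will continue into the vector. Your HA subclone also has a foreign C-terminus, which means neither plasmid tests the protein you intend to use. Such tails turn Sgv1 into a suppressor in H3K36R Saccharomyces cerevisiae on caffeine. For another yeast and enzyme, that is grounds for a check, and your intact gene may well rescue.

Sequence both junctions, translate the open frame to its first stop in the vector, and list the residues lost and gained. Then make the decisive construct, which is the complete, untagged phosphatase gene with its own promoter and 3′ UTR in the same vector. Spot it with empty vector, the library clone and the HA version on the same plates at 37 °C.

Should it fail, don't discard the gene. Recreate the library variant and a full-length version with an unrelated tail, keeping promoter and UTR fixed. If both rescue, the altered terminus is the cause.

Add native copies to the production strain only after the untagged gene shows comparable rescue.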